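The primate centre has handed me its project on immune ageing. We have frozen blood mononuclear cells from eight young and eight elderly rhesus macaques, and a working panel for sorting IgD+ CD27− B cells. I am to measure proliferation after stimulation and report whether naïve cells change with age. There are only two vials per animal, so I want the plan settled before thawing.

Older animals have had longer to accumulate memory cells. If some fall inside my gate, I could mistake a changed mixture for ageing of naïve cells, and a post-sort rerun would still look perfect.

Even the human evidence is inconsistent. CITE-seq gates can include close to a third memory cells, depending on disease, while fluorescence sorts seem far purer for unknown reasons. I must check macaques directly.

I will reserve part of every sort for receptor sequencing and record isotype and mutations per sequence. Macaque germline references are incomplete, so I will infer each animal's alleles first. I will score switched or substantially mutated sequences as memory-like, without counting those with just a change or two. Then I will compare that fraction between ages. If it differs, I will model proliferation with and without it before claiming anything intrinsic.

CD20, CD21 and CD24 refinement stays in reserve unless I find contamination. It rests on human computational data, would cost scarce cells, and cannot be trusted to equalise the groups.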